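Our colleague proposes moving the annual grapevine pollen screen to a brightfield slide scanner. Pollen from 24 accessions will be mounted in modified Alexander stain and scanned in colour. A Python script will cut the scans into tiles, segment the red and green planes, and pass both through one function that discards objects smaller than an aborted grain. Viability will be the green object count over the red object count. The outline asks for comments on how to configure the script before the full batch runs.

The main change needed is to make minimum area a separate parameter for each plane. Grapevine pollen in this stain can be accompanied by small fuchsin-stained blobs, which are common in some cultivars. They appear in the green plane and not in the red. A filter permissive enough for aborted grains may accept them, and each accepted blob adds a viable count with no matching total count. Using a scanner and Python leaves that arithmetic unchanged.

I recommend the following procedure.

1. At the final scan resolution, measure aborted grains, viable grains and any blobs across the accessions. Pixel limits from the old microscope will not carry over.
2. Set the red minimum to retain the smallest aborted grains. That count needs no correction for blobs.
3. Set the green minimum just below the smallest viable grain. There may be little or no room between the two kinds of object, so avoid a generous round number.
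4. Choose a few tiles from each accession, deliberately including the most blob-rich. Process them with the green minimum equal to the red, and then raised.
5. Export overlays marking the objects lost between runs, and inspect them.
6. Count whole grains by eye on the same tiles. Compare both outputs with those counts within each accession, because good overall agreement can conceal one badly scored accession.

The close agreement of Fiji's PollenCounter with hand counts does not validate this script. It belongs to the full combination of contrast and saturation adjustment, channel splitting, thresholding, dilation, hole filling, erosion, watershed separation and particle limits. Reproduce that sequence before varying it.

Accept the raised minimum where it removes only blobs, debris or aborted grains and improves agreement. Reduce it if it removes viable grains. A shared value is acceptable if nothing changes and both outputs match the hand counts. Send any sample whose blobs pass the highest safe minimum for manual scoring.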